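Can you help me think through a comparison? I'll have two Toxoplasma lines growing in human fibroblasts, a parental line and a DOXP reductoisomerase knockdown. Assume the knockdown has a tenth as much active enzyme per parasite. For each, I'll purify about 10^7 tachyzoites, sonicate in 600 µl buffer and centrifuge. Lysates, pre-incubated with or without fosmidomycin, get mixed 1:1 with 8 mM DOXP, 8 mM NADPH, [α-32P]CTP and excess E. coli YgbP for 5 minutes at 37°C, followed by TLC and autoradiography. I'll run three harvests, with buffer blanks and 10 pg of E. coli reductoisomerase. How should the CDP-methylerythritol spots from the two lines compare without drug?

The knockdown should give a much weaker CDP-methylerythritol spot, roughly a tenth of the parental signal after background subtraction, provided exposure and CTP consumption stay in the linear range.

Reductoisomerase converts DOXP to methylerythritol phosphate (MEP), and YgbP then joins MEP to labelled CTP. After mixing, DOXP and NADPH are each at 4 mM, well above their Km values, and so little lysate enzyme will barely deplete them in five minutes. With YgbP in excess, the rate of labelling follows the amount of active reductoisomerase. Equal parasite numbers lysed in equal volumes should therefore carry the tenfold difference through to the plate.

Some fibroblast material will inevitably accompany the tachyzoites, and if it made the same product, it would add to both spots and shrink the ratio. However, human cells make isoprenoid precursors through the mevalonate pathway and have no DOXP reductoisomerase, so they cannot supply the MEP on which this spot depends. Host carryover will not create a competing signal, and you can attribute the activity to the parasite.

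For the comparison, load equal parasite equivalents and identify the product by its migration alongside that from the E. coli enzyme. Quantify it with a phosphorimager or unsaturated film, using the unreacted CTP spot in each lane to confirm that most of the label remains. Subtract the buffer blank and calculate the knockdown-to-parental ratio separately for each of the three harvests. Expect some scatter around 0.1 from counting and lysis, and allow a longer exposure if the knockdown spot is faint. Fosmidomycin should bring the spots from both lines down towards the blank.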